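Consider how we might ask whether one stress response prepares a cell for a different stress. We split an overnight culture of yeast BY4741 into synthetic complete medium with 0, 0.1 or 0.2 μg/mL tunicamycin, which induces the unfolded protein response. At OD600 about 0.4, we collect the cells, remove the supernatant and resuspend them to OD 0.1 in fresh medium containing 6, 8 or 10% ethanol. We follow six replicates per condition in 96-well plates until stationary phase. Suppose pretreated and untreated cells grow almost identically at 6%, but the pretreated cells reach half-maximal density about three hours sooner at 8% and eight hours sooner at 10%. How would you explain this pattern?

We should first ask whether tunicamycin simply leaves cells better able to resume growth in fresh medium, whatever it contains. Such a head start would also appear at 6% ethanol, where the cells undergo the same collection and dilution and begin at the same density. Slower growth at higher concentrations could stretch a small advantage into a longer one, but hardly from almost nothing to eight hours. With the curves nearly overlapping at 6%, we can set that explanation aside.

The benefit instead grows with the severity of the stress, which makes physiological sense. Ethanol disturbs membranes and protein folding, while the unfolded protein response increases ER chaperones, degradation of misfolded proteins and lipid synthesis. At 6%, untreated cells cope well enough that advance preparation adds little. At 8% and 10%, they must spend longer adapting, whereas pretreated cells arrive with defences already raised and can survive better, resume division sooner or grow faster. We therefore read the pattern as cross-protection: tunicamycin pretreatment prepares yeast for ethanol stress, and helps most when that stress is severe.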